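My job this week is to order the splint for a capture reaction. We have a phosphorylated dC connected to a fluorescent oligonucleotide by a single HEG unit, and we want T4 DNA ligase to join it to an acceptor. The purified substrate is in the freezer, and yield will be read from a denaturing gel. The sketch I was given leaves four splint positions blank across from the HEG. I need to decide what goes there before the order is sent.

The usual choice is adenines, because they stack like a helix, but a stiff stack can hold the junction farther away than the tether reaches. HEG typically spans about 19 Å. Four stacked bases span about 26 Å, while two span 18.6 Å.

I will shorten the blank to two positions and make both thymidine. If four are required, I will still use thymidines, which seem able to loop out and should give severalfold more product than adenines. These distances are only guides, so I will check two, three and four thymidines on the gel.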